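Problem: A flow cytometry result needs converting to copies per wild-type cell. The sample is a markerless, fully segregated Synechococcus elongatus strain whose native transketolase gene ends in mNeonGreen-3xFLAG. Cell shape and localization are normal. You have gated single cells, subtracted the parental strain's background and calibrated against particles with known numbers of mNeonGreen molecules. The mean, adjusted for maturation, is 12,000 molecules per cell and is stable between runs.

The usual approach is to report the calibrated mean because the promoter is native. This assumes that tagging leaves abundance unchanged, whereas this tag in S. elongatus tends to cut it by about half. Even a perfect cytometer would report the reduced amount.

Remedy:

1. Check a western blot for free fluorophore, which the cytometer would count as fusion.
2. Divide the mean by r, the tagged-to-wild-type abundance ratio. If r is unmeasured, use 0.5. Here, report about 24,000 copies per wild-type cell.
3. Label that value provisional. Support for the default is limited, and a given protein may be unaffected or more strongly depleted.
4. If accuracy matters, obtain r by mass spectrometry of about four matched cultures per strain. Compare native peptides common to both forms and normalize to the bulk proteome. Avoid using a binding partner as the reference, because it may fall too.

Do not use the default for other organisms, tags or termini, for Sec-exported proteins, or for fusions that mislocalize, change cell shape or fail to segregate.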